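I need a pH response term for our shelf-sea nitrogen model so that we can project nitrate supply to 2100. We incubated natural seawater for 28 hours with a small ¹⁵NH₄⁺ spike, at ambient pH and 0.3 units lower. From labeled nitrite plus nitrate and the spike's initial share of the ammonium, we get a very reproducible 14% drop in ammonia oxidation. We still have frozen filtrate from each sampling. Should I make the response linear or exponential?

Hold off on either curve, because your data do not yet establish a drop. If acidified water regenerated unlabeled ammonium faster, its nitrifiers would make less labeled product at an unchanged rate. That error would be just as reproducible, and your model would carry it through every projected year.

First, measure ammonium's ¹⁵N fraction in the frozen filtrates. Recalculate each bottle's rate as ¹⁵N accumulation per hour divided by the time-averaged fraction.

If that is impractical, repeat both pH treatments with paired bottles receiving equal ammonium and nitrite additions, labeling ammonium in one and nitrite in the other. Measure nitrite and nitrate amounts and isotopes at zero and three later times. For the nitrite-labeled bottles, calculate ammonia oxidation as Δ[¹⁴NO₂⁻]/Δt + (1 − f) × Δ[¹⁵NO₃⁻]/(f × Δt), where f is nitrite's mean labeled fraction. Make sure nitrate accounts for the ¹⁵N that nitrite loses.

Fit your term to the checked effect, which could be zero, and add pH levels if you need its shape. Meanwhile, include a model run with no pH response.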